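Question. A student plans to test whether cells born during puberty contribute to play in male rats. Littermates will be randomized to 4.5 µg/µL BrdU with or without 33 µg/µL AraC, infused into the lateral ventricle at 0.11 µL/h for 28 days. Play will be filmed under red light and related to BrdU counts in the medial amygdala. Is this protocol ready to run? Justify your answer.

Model answer. The design treats delivery into an organ as exposure of all its parts. Yet penetration is a race between spreading and elimination. When elimination wins, cells lining the point of supply are dosed continuously while remote cells receive almost nothing.

The recipe suits nuclei bordering the ventricles, but this student's target is lateral. Its counts are likely to be misleadingly low, and its new cells to escape the inhibitor. Unchanged play could be misread as showing that they don't matter, while altered play could be credited to them when other regions were responsible.

The protocol therefore needs revision. On the limited evidence available, ventricular BrdU and AraC in rats act mainly on periventricular progenitors and miss the medial amygdala despite weeks of infusion, probably because of clearance.

Both groups should instead receive BrdU intraperitoneally, once daily across the treatment window. The conventional range is 50–200 mg/kg, and the student should use the least that yields reliable counts without slowing growth. AraC then needs separate verification against vehicle, with counts in the amygdala and a periventricular control. Knockdown in both permits the main study. Knockdown in neither calls for checking delivery and dose. Knockdown in the control alone calls for another target or a validated local infusion.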